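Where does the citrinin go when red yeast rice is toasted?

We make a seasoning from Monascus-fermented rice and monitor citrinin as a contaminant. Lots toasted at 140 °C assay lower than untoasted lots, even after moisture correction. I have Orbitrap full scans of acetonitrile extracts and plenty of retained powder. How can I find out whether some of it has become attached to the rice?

Your extracts would leave anything attached to starch in the pellet. Establish what to look for using real starch. Methyl glucoside, the customary shortcut, can consume citrinin while giving almost no identifiable conjugate, so a negative result would settle nothing.

Mix 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile). Dry overnight and heat uncapped at 140 °C for an hour. Digest with 2 mL water and 100 µL heat-stable α-amylase at 95 °C for 30 minutes. Add four volumes of acetonitrile to cooled supernatant, centrifuge, and dilute to 40% acetonitrile.

In positive mode, search for citrinin + sugar − H₂O − CO₂: m/z 369.1544, 531.2072 and, tentatively, 693.2600. The intact ester is barely visible. Require agreement within 5 ppm, elution before citrinin, more than twice the digested starch blank's signal, and absence from citrinin heated alone.

Then digest your powder with amylase followed by amyloglucosidase and target 369. Evidence for these assignments is limited, so check retention times and the 207.102 fragment against your model digest.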